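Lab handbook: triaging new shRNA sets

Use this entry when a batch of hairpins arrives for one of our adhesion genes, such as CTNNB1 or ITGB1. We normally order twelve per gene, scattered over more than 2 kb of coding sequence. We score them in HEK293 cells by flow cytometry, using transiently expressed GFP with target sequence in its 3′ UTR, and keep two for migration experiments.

Green signal falls when a hairpin silences the GFP transcript through the attached target. On inserts of 1.5–3 kb that fall can be misleadingly small, especially for sites remote from GFP.

1. **Split the target into 400–650 bp fragments, one per reporter.** This matters most, because a whole-gene construct can bury good hairpins.
2. Insert each in sense orientation right after the stop codon, overlapping neighbours at a site. Shared sites reveal fragment effects.
3. Transfect each hairpin with its matching reporter and untargeted DsRed, which tracks nonspecific changes.
4. Run empty-vector and non-targeting controls per fragment, since baselines differ.
5. At 48 hours, multiply percent positive by geometric mean intensity for green (G) and red (R), capturing both cell number and brightness. Using the fragment's empty-vector G₀ and R₀, report 100 × [1 − (G/G₀)/(R/R₀)].
6. Shortlist scores above about 75% with steady red. Retest weak distant sites nearer GFP, as this fragment size is only a working range.
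7. Confirm both keepers on endogenous mRNA, which may fold differently.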